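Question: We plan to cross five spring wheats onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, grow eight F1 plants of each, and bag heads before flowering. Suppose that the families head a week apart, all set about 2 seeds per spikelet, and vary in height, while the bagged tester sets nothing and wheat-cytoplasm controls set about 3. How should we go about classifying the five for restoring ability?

Best answer: You'd be judging parents by a single hybrid generation, which can mislead when a trait fails to appear, since a working gene needn't show in every cross. With Rf(multi), the restorer for this cytoplasm, an F1 can be almost sterile for unknown reasons and yet give normally restored backcross progeny.

That mistake needs a sterile F1 to misread, though, and all your families would be setting seed. The bags exclude outside pollen, and the empty tester shows that sterility holds in your conditions.

Classify them straight from the F1 counts. These plants have just one copy of 1BS, which normally gives about two thirds of full seed set, so 2 against 3 is ordinary restoration. Record all five as restorers.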